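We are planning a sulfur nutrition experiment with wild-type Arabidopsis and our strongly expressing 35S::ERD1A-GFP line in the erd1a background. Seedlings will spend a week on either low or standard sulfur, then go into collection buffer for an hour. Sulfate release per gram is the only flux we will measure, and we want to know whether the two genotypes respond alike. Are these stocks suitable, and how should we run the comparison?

Your readings will come from sulfate leaving the seedlings and accumulating in the buffer, together with any growth medium carried over. They therefore depend on tissue mass, collection time and rinsing, as well as on the plants' sulfur supply.

The promoter becomes a problem when such a line is used to judge restoration of phosphate retention. Strong ERD1A expression rescues growth but pushes phosphate release to between two and three times normal, so that question requires native-promoter plants. You are measuring only sulfate, whose release ERD1A overexpression leaves unchanged, and you have no need to make new lines.

Grow both genotypes side by side on each medium, with several independent plates per combination. Rinse every batch identically in sulfate-free buffer, collect for your planned hour, and include buffer without seedlings as a blank. Subtract the blank concentration, multiply by the buffer volume, and divide by fresh weight and time. Then test whether the effect of sulfur supply differs between genotypes, treating each plate as one replicate. Go ahead with the stocks you have.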